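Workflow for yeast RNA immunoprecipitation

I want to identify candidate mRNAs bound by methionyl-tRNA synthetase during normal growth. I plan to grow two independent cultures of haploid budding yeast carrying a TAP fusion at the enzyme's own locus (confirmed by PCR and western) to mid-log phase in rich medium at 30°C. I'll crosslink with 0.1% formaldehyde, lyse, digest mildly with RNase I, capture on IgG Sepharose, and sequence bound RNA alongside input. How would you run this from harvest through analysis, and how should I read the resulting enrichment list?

A tag could impair this enzyme and alter expression, but it is your haploid's only copy of an essential gene, so near-normal growth would argue against a substantial defect. Your matched input also accounts for changes in transcript abundance. Indirect capture matters more, since formaldehyde can preserve contacts through partners or ribosomes. That limits claims of direct binding without undermining a candidate screen.

I would crosslink for about ten minutes in growth medium, quench with glycine, harvest and lyse cold. Digest mildly, stop the RNase, and reserve about 10% as input. Capture the rest, wash with high salt and detergent, and elute with TEV protease, ideally alongside an untagged sample. Reverse crosslinks, purify RNA, repair its ends and make matched stranded libraries. Analyse tRNA and rRNA separately, checking for methionine tRNA enrichment, then rank well-covered mRNA regions enriched over input in both cultures.

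Read the list as candidate mRNAs associated with the synthetase during normal growth. Flag MES1, ARC1 and GUS1, which could be recovered through assembly of the complex during translation, and test your best hits by independent pull-down and a direct binding assay.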